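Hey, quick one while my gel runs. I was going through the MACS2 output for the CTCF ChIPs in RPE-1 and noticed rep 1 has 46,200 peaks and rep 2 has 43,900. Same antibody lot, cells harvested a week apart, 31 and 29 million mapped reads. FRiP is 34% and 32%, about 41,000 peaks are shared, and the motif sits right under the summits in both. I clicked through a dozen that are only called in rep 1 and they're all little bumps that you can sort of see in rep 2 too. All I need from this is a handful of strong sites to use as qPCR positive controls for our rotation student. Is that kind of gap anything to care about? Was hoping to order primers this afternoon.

No, that gap is nothing to care about, so go ahead and order. A 5% difference with about 41,000 shared peaks and those FRiP scores is very good agreement, and the little bumps are just weak sites falling either side of the calling threshold.

Pick four or five shared peaks that rank near the top by signalValue in both replicates and have a clear motif under the summit. Skip blacklisted regions, repeats and anything with a pile-up in the input. Design 80 to 150 bp amplicons across or right beside the summit, with primer Tms around 60 °C, and check them for uniqueness in Primer-BLAST.

Add two negative regions to the same order, several kb from any peak in either replicate, so your student has a baseline for enrichment. When the primers arrive, have them run an input dilution series and keep the pairs with a single melt peak and 90 to 110% efficiency.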